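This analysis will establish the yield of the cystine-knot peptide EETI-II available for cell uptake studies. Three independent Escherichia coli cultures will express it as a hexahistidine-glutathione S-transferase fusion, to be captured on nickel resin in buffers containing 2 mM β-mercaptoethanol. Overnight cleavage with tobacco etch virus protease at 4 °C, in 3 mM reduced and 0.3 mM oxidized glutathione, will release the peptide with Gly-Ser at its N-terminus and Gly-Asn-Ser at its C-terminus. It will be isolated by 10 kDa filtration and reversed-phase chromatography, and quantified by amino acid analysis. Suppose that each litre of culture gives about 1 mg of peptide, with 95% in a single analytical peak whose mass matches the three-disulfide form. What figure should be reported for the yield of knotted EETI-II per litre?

Six cysteines can pair in fifteen ways with identical mass, so the question is whether this peptide has the opportunity and tendency to find the native knot. In the bacterial cytoplasm, and then in mercaptoethanol on the resin, it is probably reduced or partly oxidised. It then spends the night in a 10:1 glutathione mixture, a standard folding buffer in which wrong disulfides reopen and the buried native ones persist. EETI-II folds particularly readily under such conditions and tolerates terminal additions, so five small residues outside the knot are unlikely to redirect it. Acidic chromatography then halts disulfide exchange.

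Cold could slow the last step, but the main EETI-II folding intermediate has only two disulfides and would be 2 Da heavier, while glutathione adducts would be heavier still. Scrambled isomers generally elute separately on reversed phase. A single peak containing 95% of the material would therefore require one wrong isomer to dominate, or several to co-elute, both unlikely for this scaffold.

The yield to report is about 1 mg of knotted EETI-II per litre of culture, or nominally 0.95 mg after correcting for purity. This includes the five extra residues, with the fold inferred from mass, chromatography and the scaffold's known folding behaviour.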